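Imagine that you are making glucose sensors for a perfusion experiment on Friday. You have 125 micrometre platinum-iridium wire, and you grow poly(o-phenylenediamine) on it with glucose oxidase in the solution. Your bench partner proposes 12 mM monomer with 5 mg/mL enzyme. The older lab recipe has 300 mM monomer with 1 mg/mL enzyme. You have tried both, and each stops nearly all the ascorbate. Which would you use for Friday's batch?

Start from the 300 mM recipe, and accept nothing weaker until you have compared glucose responses side by side. I know your partner's bath looks richer, with over a hundred times as much enzyme per monomer. But that ratio does not tell you what ends up working in the film. Dilute the monomer that far and you may keep only a few percent of your sensitivity. With concentrated monomer, by contrast, 1 mg/mL enzyme can do as well as 5. Perhaps precipitating polymer carries enzyme with it, although that is unproven.

Why did your ascorbate test show no difference? The film seals whether or not it has caught much enzyme. If the leak stays constant and the glucose signal shrinks fiftyfold, your relative interference grows fiftyfold.

So make several wires each way and measure their glucose slopes. Then divide the current for 1 mM ascorbate by the current for 1 mM glucose, and take the recipe with the smaller number. Some labs find a different trend, so check yours before Friday.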